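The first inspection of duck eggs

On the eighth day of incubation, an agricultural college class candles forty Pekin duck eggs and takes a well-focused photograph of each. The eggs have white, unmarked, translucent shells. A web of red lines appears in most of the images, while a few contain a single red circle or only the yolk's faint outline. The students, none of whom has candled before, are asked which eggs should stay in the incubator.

Sort these eggs by their blood vessels. That approach becomes risky when shell pigment or speckling hides fine detail, making living embryos look dead and the air-cell edge a better guide. These white, translucent shells leave the vessels in plain view, so the ordinary reading holds. Keep each egg with a branching network. Count a red circle without a network as a dead embryo, and count a clear egg as infertile or a very early death. Remove those two groups, and recandle any uncertain egg in two days.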